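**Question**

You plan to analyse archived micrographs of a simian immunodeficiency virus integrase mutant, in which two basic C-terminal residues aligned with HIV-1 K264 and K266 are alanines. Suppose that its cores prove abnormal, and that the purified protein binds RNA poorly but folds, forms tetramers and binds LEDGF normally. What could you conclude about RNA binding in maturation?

**Model answer**

The argument rests on one variant, with no control for other uses of the altered patch. Proteins reuse their parts, so a targeted change may disable several activities and inflate the apparent need for the one measured. Yeast Orc4-R267A illustrates this: chosen to block ATP hydrolysis in a replication complex, it also weakens DNA binding in stringent assays, and hydrolysis takes the blame for both.

Here the candidate second activity is binding to host INI1/SMARCB1. Overlap is only a suspicion for the simian protein, but if it exists, a defect involving INI1 could be reported as proof that maturation needs RNA binding. So far, we can conclude only that these residues matter.

In HIV-1, RNA and INI1 require the same residues, and K264A/K266A and R269A/K273A impair both similarly. Folding, catalysis and LEDGF controls miss this. I would therefore assay the simian C-terminal domain against its TAR RNA and INI1 residues 183–304, starting at 100 mM NaCl and choosing subsaturating concentrations from wild-type titrations. I would confirm with full-length protein. Preserved INI1 binding would strengthen the RNA interpretation, whereas loss of both would prevent assigning the cores to RNA alone.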